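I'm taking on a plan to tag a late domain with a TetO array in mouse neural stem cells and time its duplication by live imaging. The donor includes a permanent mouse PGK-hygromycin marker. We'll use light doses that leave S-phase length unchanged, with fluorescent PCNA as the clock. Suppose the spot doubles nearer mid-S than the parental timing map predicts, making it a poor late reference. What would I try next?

Light damage distorting the clock is the obvious suspect, but our doses leave S-phase length alone.

I could move to another domain, except that I'd take the same active gene along. A probe that does something to its surroundings reports on a state partly of its own making. Transcription can pull replication earlier, probably through elongation, so the marker might have changed the locus, and I'd wrongly blame the map or abandon a good site.

In mouse ES cells, mouse PGK on a short marker can advance a late domain, while human PGK leaves that domain, and almost every other site examined, detectably unchanged. In neural cells this is only a suspicion, and the array could have effects of its own.

I'd therefore keep the site and rebuild with sequence-confirmed human PGK. The transcript must be short, about 2 kb, terminated and directed away from long genes, because a long one lets human PGK advance timing too. I'd also make array-free lines with each promoter, in a hybrid background, and compare edited allele with homolog by Repli-seq, correcting for the parental difference. If I'm right, only the mouse PGK line should advance. If both do, I'll excise the marker before filming again.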